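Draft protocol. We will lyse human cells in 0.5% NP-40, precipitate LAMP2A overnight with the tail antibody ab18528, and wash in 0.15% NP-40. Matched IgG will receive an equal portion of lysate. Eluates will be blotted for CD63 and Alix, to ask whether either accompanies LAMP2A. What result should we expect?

Comments. Detergent might be thought to strip the partners away, but these concentrations preserve both associations.

The draft relies on one antibody to pick a protein out from close relatives. That misleads when the antibody also collects a relative, whose partners are then credited to the target. It applies to anti-LAMP2B ab18529, which recovers substantial LAMP2A, so faint partners can't be assigned to LAMP2B without a LAMP2A blot and knockout.

Your antibody, however, is ab18528, which shows no apparent cross-reaction, although the evidence is qualitative. Expect clear CD63 and Alix bands if your line behaves like the one characterised, and proceed as drafted.

1. Save some input before dividing the lysate.
2. Precipitate with ab18528 and IgG, and wash both alike.
3. Blot for LAMP2A, CD63 and Alix.
4. Report bands enriched over IgG as co-precipitating with LAMP2A.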